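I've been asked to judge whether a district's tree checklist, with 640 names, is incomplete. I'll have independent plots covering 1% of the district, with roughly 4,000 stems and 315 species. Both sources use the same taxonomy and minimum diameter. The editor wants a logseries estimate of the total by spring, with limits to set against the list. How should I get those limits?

I'll be comparing a tally with a projection, and most of what I project will be unobserved. Any error formula fed only the full-scale figures will credit me with information I never collected, and make a modest shortfall look decisive.

My diversity parameter α would be about 80, and my total S about 680. The handy choice, Fisher's variance for a species count, tops out at α ln 2 and would give ±15. I would then tell the editor that species must be missing.

But that variance ignores my 1% coverage, at which the real standard error is some three to five times greater even if the logseries holds. I need to use the observed species s, stems n, plot area a and district area A. I'll set U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω), and calculate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

That gives 95% limits near 620 and 740, conditional on the model. I'll report those, explain that this comparison cannot show the list to be short, and check the plot names against it directly.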